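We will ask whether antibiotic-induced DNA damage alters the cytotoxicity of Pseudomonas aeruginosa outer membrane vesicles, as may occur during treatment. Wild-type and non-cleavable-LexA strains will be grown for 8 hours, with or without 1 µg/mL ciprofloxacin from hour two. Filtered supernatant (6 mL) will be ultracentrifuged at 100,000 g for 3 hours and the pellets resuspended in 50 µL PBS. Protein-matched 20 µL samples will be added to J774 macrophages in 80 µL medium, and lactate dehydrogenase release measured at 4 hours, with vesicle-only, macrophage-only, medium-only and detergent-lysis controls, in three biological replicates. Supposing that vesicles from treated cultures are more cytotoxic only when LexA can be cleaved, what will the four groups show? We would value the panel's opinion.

On your supposition, vesicles from ciprofloxacin-treated wild-type cultures will cause the greatest lactate dehydrogenase release. Untreated wild-type vesicles will give a lower, baseline level. Treated and untreated non-cleavable-LexA vesicles will give similar values to each other, probably near that baseline.

The reason is that ciprofloxacin damages DNA in both strains, but only the wild type can cleave LexA and derepress the genes it controls. Because the samples are matched for protein, the increase would reflect greater cytotoxicity per unit of protein in the vesicle preparation, rather than simply a larger yield.

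One might wonder whether ciprofloxacin carried over in the pellets could harm the macrophages directly. Even if the resuspended sample contained the full culture concentration, adding 20 µL to 80 µL would give only 0.2 µg/mL, and decanting and resuspension should lower that further. This is far below what would lyse macrophages in four hours. Both treated strains also share the exposure, so carry-over would not explain an increase confined to the wild type.

Subtract the medium and vesicle-only backgrounds as appropriate, then express release on a scale from macrophage-only wells (0%) to detergent lysis (100%). Test the strain-by-treatment interaction across the three biological replicates, since the claim is that ciprofloxacin has a larger effect in the wild type. That result would support the conclusion that the antibiotic-induced rise in cytotoxicity depends on LexA cleavage.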